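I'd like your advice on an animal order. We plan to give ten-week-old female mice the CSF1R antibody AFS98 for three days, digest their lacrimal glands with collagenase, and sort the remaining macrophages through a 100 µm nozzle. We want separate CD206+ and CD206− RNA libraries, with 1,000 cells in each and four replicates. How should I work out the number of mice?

You need two populations to come through one treatment in usable numbers, and nothing in the plan tells you that they will shrink together. Cells that rely on the same signal to develop can differ in how well they tolerate a few days without it. An overall depletion figure hides this, because it mostly describes the commoner cells.

If you applied one figure to both of your gates, you could order too many mice for a resistant subset, or too few to fill the libraries from a sensitive one.

This can happen in the adult submandibular gland. Brief AFS98 treatment markedly depletes its CD11c+CD206− macrophages, whereas CD206+ cells are relatively spared in some labs and heavily lost in others, for untested reasons. For the lacrimal gland, unequal loss is only a suspicion, which a pilot should settle.

Get untreated sorted yields for each subset, and provisionally assume that just 5–20% of each remains. Multiply your 1,000 cells by a safety factor of 1.5, divide by each subset's expected yield per treated mouse, and round up. The larger answer is your number per replicate. Before placing the full order, put a few mice on the exact regimen and a few on isotype, count both subsets per gland, and recalculate with the measured retentions.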